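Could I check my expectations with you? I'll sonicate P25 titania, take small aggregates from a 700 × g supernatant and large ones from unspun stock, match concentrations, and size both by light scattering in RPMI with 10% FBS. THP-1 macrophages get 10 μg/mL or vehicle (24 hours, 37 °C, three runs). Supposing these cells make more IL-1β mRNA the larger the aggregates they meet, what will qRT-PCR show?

Your prediction depends on the two preparations still differing in size when they reach the cells. Bare P25 clumps readily at physiological salt concentrations, so the small fraction could grow until it resembles the large one. That would have to erase most of the size difference to spoil the comparison, however, and proteins in 10% FBS coat titania quickly and usually limit further clumping. You are also sizing in the exposure medium, where such convergence would show. A reading after 24 hours at 37 °C would cover slow drift.

I also considered whether equal concentrations mean equal delivered doses. As a rough estimate, porous aggregates of 150 nm settle less than a millimetre a day, while those of 600 nm settle around a centimetre. Under a few millimetres of medium, adherent macrophages could therefore receive several times more titania from the unspun stock, even allowing for diffusion of the small particles. This pushes in the same direction as your supposed size effect, so it wouldn't change the ranking. It matters if you later want to claim greater potency per microgram reaching the cell, for which you would measure cell-associated titanium.

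Finally, heavy toxicity could depress the response to the large aggregates enough to hide it. That is unlikely at 10 μg/mL in serum, which is a modest titania exposure for THP-1 macrophages.

On your supposition, qRT-PCR should show more IL-1β mRNA with the large aggregates from the unspun stock than with the small ones from the 700 × g supernatant, after normalizing to a stable reference gene. That means a lower ΔCt and a higher fold change over vehicle. The small aggregates should fall between the large ones and vehicle, possibly close to vehicle. The supposition gives you that order, but not the size of the difference.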